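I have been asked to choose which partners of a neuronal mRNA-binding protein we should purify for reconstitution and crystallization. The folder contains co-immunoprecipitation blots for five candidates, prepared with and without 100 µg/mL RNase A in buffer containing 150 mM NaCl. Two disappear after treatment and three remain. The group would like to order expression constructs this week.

A band survives digestion either because proteins hold the partner on the bait or because the connecting RNA was never cut. Compact mRNA-protein particles can escape cutting at 150 mM NaCl, so I could spend months purifying proteins that merely shared a transcript.

The two released candidates need no further salt testing. For the other three, I will run digests at 150, 450 and 600 mM NaCl, keeping RNase A at 100 µg/mL and placing an enzyme-free sample beside each. The extra salt must be present during digestion, when loosening can expose RNA. I will start with 30 minutes at 25 °C and measure leftover RNA, since that timing is unvalidated and salt affects the enzyme too.

From about four independent sets of pull-downs, I will calculate (candidate/bait with RNase)/(candidate/bait without RNase) at every concentration. Candidates released by enzyme at high salt come off my protein-only list. Those stripped by salt alone remain unclassified. Those retained throughout get priority, especially if another partner leaves in the same tube, although reconstitution must still establish direct binding.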